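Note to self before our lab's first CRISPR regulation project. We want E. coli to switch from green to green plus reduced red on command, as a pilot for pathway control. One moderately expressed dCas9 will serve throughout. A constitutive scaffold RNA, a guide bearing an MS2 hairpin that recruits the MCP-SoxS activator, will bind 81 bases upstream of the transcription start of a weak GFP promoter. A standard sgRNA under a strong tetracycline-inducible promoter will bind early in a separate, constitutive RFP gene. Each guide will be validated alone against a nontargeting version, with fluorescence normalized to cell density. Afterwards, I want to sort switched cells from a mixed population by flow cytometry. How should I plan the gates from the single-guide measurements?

The tempting approach is to take the green boundary from the activation test and the red boundary from the repression test, then sort their intersection. That assumes each guide behaves the same when the other is present.

Direct interference at the DNA is unlikely, because the targets lie in separate genes. The standard sgRNA has no MS2 hairpin, so it should not draw away the activator. Spacing is critical for SoxS activation, but 81 bases upstream is a position known to suit this system, and the single-guide test will check it.

Both RNAs, however, bind the same limited supply of dCas9. Before induction, the scaffold RNA has nearly all of it. Afterwards, a strongly transcribed sgRNA will capture much of the newly made protein, while existing activator complexes are diluted by growth. Activation needs continued promoter occupancy, so GFP is likely to slide toward its weak basal level as RFP falls, though labs report mixed results on whether a competing sgRNA suppresses activation. Repression may also be somewhat weaker than it was alone. Validating each guide separately cannot reveal this, since neither faces a competitor.

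Switched cells would then be dimmer in both colors. A gate demanding the original green brightness could reject most of them and enrich for cells with poor induction or other defects. Competition is very likely, although its size cannot be predicted from the stated facts.

Timing compounds the problem. Existing fluorescent proteins disappear mainly through division, so an early sample may remain green without sustained activation. Density-normalized culture averages also give neither the cytometer's scale nor the spread among individual cells.

The gates therefore should not come from the single-guide measurements. They should be drawn on the cytometer from the complete two-guide strain, uninduced and induced, after the same several generations of growth intended for sorting. A short inducer titration in that strain should identify the lowest dose that separates the red populations while keeping green above its basal level. Sorting should then rely mainly on reduced red, with a permissive green boundary set from those induced cells.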